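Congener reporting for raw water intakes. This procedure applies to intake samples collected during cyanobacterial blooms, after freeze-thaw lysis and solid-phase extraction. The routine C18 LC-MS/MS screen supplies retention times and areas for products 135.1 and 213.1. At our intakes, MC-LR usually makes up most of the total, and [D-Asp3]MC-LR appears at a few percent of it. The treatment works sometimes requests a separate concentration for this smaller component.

1. Reacquire with 981.5 → 539.3 as quantifier and 375.2 as qualifier. This is the essential step. Isomers short of one Adda backbone methyl can coelute and feed both screening ions, raising the result without failing retention or ratio checks. Only the target gives both new fragments.
2. Verify resolution from [Dha7]MC-LR, because it contributes to 539.3. MC-LR serves as an approximate marker for its position.
3. Include 553.3, 361.2 and 585.3. The Adda variants carry the methyl loss elsewhere, which shifts their fragments by 14 Da, so aligned peaks under the target flag them.
4. Set reporting limits from the selective ions, since they are less intense. Extend dwell times when needed.
5. Compare concentrations from 539.3, 375.2 and 135.1 in an intake extract, because clean standards lack the interferents. The first two should agree, and a high 135.1 result suggests a mixture.
6. Recheck elution order on each new column, as the variants were assigned without authentic standards.
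7. Report screen-only values as summed isomers, which is adequate when only totals are requested.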